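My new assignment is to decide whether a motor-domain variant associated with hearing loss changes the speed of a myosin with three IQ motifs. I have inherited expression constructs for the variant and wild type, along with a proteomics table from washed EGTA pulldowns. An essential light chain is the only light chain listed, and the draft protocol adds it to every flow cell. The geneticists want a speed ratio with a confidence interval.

A quick ratio could compare two poorly assembled motors, hiding a real defect or mistaking unequal light-chain loss for an effect of the variant. The table tells me which chain best withstands washing. Calmodulin could be missing from it and still belong on two of the three motifs under those same calcium-free conditions.

So I will first set a 1 mM calcium pulldown beside one in 1 mM EGTA, including IQ-deleted controls. Even without a calmodulin hit, I will make both motors with calmodulin and the essential chain, keeping free calmodulin present during purification.

For each motor, I will titrate the chains individually and jointly, using 0–10 µM calmodulin. Fitting v = v0 + (vmax − v0)C/(EC50 + C), with C the added concentration and v0 the starting speed, gives the plateau vmax and midpoint EC50. If calmodulin helps and extra essential chain pulls speed back down, that extra chain comes out of the protocol. I will then calculate the ratio and interval from independent preparations at calmodulin levels that saturate both motors.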